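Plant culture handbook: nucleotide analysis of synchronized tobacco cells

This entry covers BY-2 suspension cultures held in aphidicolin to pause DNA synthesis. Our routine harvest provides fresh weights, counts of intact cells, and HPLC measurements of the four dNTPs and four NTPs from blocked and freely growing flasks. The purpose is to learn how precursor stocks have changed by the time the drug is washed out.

1. Expect some dNTP stocks to grow, because ribonucleotide reductase can continue working while polymerases pause.
2. Avoid judging stocks by fresh weight, because dead cells weigh something even after leaking their nucleotides.
3. Compare total NTPs per intact cell between flasks, because an increase would make adequate dNTPs look scarce in a ratio.
4. When those totals match, express each dNTP relative to total NTPs. Otherwise, express it per intact cell, because the NTP reference has shifted.
5. Confirm each dNTP's response in your own cultures, because findings elsewhere conflict and may not transfer to plants.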